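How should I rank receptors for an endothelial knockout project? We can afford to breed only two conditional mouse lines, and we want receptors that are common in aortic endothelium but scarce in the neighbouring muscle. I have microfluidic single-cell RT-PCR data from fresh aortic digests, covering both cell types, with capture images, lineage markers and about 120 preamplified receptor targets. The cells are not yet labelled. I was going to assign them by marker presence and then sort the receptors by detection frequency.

Freshly isolated aortic endothelial cells can all contain a little Myh11, and targeted preamplification is sensitive enough to detect it. Labelling by presence could therefore discard them as mixed cells, leaving your ranking based on a few survivors or none. Settle identity first, using the amount of Myh11.

1. Pick out a smooth muscle reference from the same digests, using cells with strong Myh11 and no Cdh5.
2. Make sure the assays span introns, since genomic DNA in the lysate can otherwise give positives in any cell type.
3. Require one cell per image and detection of both Gapdh and Hprt.
4. Convert Ct to expression with 2^(LoD − Ct). The detection limit, LoD, is usually 24, and undetected reactions become zero.
5. Plot each foreign marker in Cdh5-positive candidates and reference cells. Faint Myh11 across most candidates calls for a threshold, whereas a few at muscle strength are probably contaminants or doublets.
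6. Start the threshold halfway between the two median Myh11 Ct values, as long as that point is in a clear gap. Accept candidates with a larger Ct or no signal, and mark overlapping cells as uncertain. This decision has the greatest effect on your ranking.
7. Verify that accepted cells generally have Gpr116 and Eltd1 but little or no Lgr6 and Mrgprf. Suspect a doublet when both sets are strong.
8. Continue excluding on presence for markers without broad background, such as Ptprc.
9. Tally what each rule removes, and investigate any that takes most candidates.

Now rank receptors by frequency and level in the two populations. Repeat with the threshold one or two cycles higher and lower, and do not commit a mouse line to a receptor whose signal rises with leftover Myh11.

The evidence for this background is thin, so relax the filter only if your plot supports it. Whether the trace is transcribed or carried over remains unknown, and alone it proves neither a doublet nor a mesenchymal transition.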